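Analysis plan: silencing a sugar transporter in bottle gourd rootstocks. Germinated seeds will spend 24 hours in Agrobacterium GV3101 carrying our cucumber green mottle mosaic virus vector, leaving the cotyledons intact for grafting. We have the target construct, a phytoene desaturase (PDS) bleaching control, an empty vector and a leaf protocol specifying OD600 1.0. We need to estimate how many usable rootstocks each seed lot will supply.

Yield will be estimated only after density is settled. During long soaks, silencing often peaks well below OD600 1.0, which can yield severalfold fewer silenced seedlings. Our provisional setting is 0.4, without vacuum, surfactant or antioxidants. Because evidence for that optimum is limited, replicate batches will receive 0.2, 0.4, 0.6, 0.8 and 1.0 for equal times, alongside density-matched empty-vector controls. At three weeks we will record survival and true-leaf bleaching, then select the density maximising usable silenced seedlings divided by seeds treated. RT-qPCR will confirm transporter knockdown at grafting age.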